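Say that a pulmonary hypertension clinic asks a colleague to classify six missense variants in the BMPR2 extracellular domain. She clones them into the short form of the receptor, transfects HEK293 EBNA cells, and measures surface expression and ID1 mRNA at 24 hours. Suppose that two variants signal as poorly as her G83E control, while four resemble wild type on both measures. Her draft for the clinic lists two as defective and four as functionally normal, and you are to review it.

The two defective calls can stand, since these cells detect severe defects. The four normal calls cannot yet. BMPR2 N126S reaches the surface and shows no clear qPCR defect in EBNA cells, yet gives no receptor-driven reporter signal in HepG2 or 2H-11 cells. G83E fails in all three, so it cannot show whether her assay is missing such a variant. It is unresolved whether the cells or the assay make the difference, so she should compare hosts under the same conditions and vary the dose.

1. Keep the short form, which signals without added ligand. Full-length BMPR2 expresses poorly and adds no signal.

2. Run the four variants with wild type, empty vector, G83E, which abolishes signalling, and G89E, which reduces it. Add N126S to show whether the conditions catch the kind of defect in question.

3. Set up EBNA cells beside an endothelial line such as 2H-11, at three receptor DNA doses, with identical readout, timing and serum. This is the step that the classification rests on.

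4. Cotransfect receptor, BRE-luciferase and β-galactosidase plasmids in triplicate in 24-well plates, in DMEM with 10% fetal bovine serum. After 48 hours, serum-starve overnight and read both reporters.

5. Divide luciferase by β-galactosidase. For each host and dose, calculate activity as (variant − empty vector)/(wild type − empty vector).

6. If only EBNA cells pass a variant at every dose, trust the endothelial result. If lower doses or the matched conditions expose its defect in EBNA cells, use those conditions from then on. If both lines pass it while the defective controls fail, write "no defect detected under these conditions". That wording matters, as a receptor with roughly fivefold weaker binding can still signal normally.

Until this is done, she should send the clinic two variants marked as defective in signalling and four marked as unclassified.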